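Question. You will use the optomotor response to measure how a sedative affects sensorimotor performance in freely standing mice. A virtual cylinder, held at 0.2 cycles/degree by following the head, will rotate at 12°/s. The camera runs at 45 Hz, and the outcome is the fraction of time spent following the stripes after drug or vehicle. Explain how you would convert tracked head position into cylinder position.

Model answer. Influence runs both ways in this design, because the subject drives the display and the display acts on the subject. In such an arrangement, a correction intended to cancel a movement may excite a new one. Better measurement does not prevent this, since the movements being corrected are real.

Repositioning the cylinder enlarges the stripes on one side. Done quickly, this can agitate a mouse, probably through its response to looming objects, and each jerk repositions the cylinder afresh. Time spent in these bouts is lost from stripe following. If the sedative dampens the agitation, controls would lose more time than treated mice, and the drug's impairment could be understated.

The cylinder should therefore follow more slowly than noise removal alone would require. Set its centre to the mean of the last 30 head positions, about 0.7 seconds, initially filling the buffer with the first valid position. Keep rotation and scored head angles out of this filter. Avoid dead zones and speed-adaptive filters, which both pass large jumps. As this duration is no established optimum, tune it on live, unsedated mice: log head and centre, and increase the window until chains of alternating jerks and shifts vanish. Use the resulting window for drug and vehicle alike.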